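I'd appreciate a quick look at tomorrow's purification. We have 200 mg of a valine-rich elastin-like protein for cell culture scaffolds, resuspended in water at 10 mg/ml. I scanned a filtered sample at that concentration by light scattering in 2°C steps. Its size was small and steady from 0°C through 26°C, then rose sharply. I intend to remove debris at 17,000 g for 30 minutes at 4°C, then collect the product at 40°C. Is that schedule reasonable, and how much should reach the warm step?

Your schedule is reasonable, and close to 200 mg should reach the warm step, apart from ordinary transfer losses.

What I look for with these proteins is whether aggregation starts near the temperature of the cold spin. When it does, even a transparent sample can shed more product into the pellet with every extra minute, and cutting the run short is worthwhile. Your scan shows no growth through 26°C, and you measured it in the solvent and at the concentration you will use. That leaves over twenty degrees of margin, so a few degrees of rotor warming will not matter.

Chill the rotor, let the protein dissolve fully, and run your 30 minutes at 4°C. Draw off the supernatant without disturbing the debris. Bring it to 40°C, allow it to become fully cloudy, and centrifuge it warm so that the product does not redissolve during collection. Finally, take up that pellet in cold water and check its purity and yield as you normally would.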